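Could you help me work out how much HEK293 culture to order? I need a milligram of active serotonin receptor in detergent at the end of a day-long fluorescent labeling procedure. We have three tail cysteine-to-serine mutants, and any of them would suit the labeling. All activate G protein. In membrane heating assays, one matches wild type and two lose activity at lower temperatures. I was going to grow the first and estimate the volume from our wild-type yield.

Hold the order until you have compared all three in detergent. Your favorite could lack a palmitate that matters little in membranes but greatly after purification, while either apparent loser could purify nearly as stable as wild type. Evidence for this is confined to one receptor, so check yours.

1. Purify small batches of wild type and every mutant into the labeling detergent, matching ligand and cholesteryl hemisuccinate. Record active yield per liter.

2. Heat them at around 40–42 °C, adjusted so wild type decays measurably. Chill timed aliquots and divide their background-subtracted activity by the starting value. Choose on this result, whatever the membranes showed.

3. Map palmitate in wild type and mutants by tandem mass spectrometry, using unreduced, unalkylated protease digests and searching for 238.23 Da added to cysteine. Nondetection is inconclusive. Preserve any mapped site and the N-terminal glycans.

4. Take the winner through the full labeling day and measure the fraction of active receptor recovered.

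The volume in liters is 1 mg divided by the product of that fraction and the winner's active yield in milligrams per liter. Add a margin for batch variation.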